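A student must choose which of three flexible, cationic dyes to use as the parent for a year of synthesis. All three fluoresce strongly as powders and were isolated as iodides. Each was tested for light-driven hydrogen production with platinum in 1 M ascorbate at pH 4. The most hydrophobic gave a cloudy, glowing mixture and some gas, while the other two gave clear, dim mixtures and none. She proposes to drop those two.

The inactive mixtures were clear and dim, which suggests dissolved dye.

Question 1. Why might the ranking mislead?

It may reflect solubility. Despite its ionic strength, excess ascorbate can dissolve these dyes and switch off photocatalysis.

Question 2. What should she do before choosing?

She should titrate sodium iodide into each mixture until fluorescence yield plateaus, confirm particles microscopically, and remeasure hydrogen. Iodide drives assembly and still lets platinum work.

Question 3. Should she anneal the particles?

No. Quickly formed aggregates can be roughly tenfold more active, though evidence covers only one dye family.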